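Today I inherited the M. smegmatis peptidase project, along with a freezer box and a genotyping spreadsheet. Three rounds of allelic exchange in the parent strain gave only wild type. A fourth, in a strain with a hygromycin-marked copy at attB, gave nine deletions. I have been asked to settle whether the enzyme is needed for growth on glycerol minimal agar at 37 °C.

Each colony in that spreadsheet came from a cell that recombined, held its own among wild-type neighbours and then survived sucrose. A null could stumble along that route and still grow well alone. So the nine deletions may only mean that the extra copy eased the journey.

I can bypass that route by starting from one of the nine, once I have checked that attB carries its sole intact gene. I'll give one aliquot an empty kanamycin attB vector and another an equal mass of the peptidase-carrying version. Both go onto glycerol minimal agar at 37 °C with only kanamycin, and I'll keep the plates for stragglers.

Raw counts won't do, because anything still hygromycin resistant probably has the gene. I need sensitive clones, with nulls confirmed by PCR and Southern, expressed as swaps per microgram.

Matching yields would mean it's dispensable here and hand me the missing knockout. Swaps with only the peptidase version would support essentiality. A stray null or two would need sequencing for suppressors. If nothing exchanges, I'll build a depletion strain.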